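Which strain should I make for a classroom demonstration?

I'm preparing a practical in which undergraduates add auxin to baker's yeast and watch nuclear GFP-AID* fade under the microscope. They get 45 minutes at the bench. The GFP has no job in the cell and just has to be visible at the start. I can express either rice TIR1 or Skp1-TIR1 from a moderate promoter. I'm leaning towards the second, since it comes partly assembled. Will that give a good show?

Go with plain TIR1. Partial assembly sounds helpful, but in baker's yeast the Skp1 fusion can be several times slower. Your students might wait two hours for dark nuclei, whereas plain TIR1 should take under half an hour. The fusion's advantage is preserving protein before auxin, which you hardly need: starting about a third dimmer is fine for bright GFP.

Those timings are only loosely established, so rehearse. Add 1 mM NAA to early log cells and photograph them every five minutes beside an equally treated strain lacking the receptor.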